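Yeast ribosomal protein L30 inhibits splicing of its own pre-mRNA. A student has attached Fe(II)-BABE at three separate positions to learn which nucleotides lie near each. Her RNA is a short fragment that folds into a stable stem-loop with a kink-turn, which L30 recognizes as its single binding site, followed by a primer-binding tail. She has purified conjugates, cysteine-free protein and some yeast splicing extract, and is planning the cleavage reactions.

The design follows from how a band arises. Radicals react close to the iron that generates them, so the intensity at nucleotide i is roughly

I(i) = B(i) + q[S(i) + N(i)].

Here B is background from breaks and reverse transcriptase stops, S is cutting from the intended site, N is cutting from other bound positions, and q is the fraction of radicals escaping scavengers. A control without tethered iron measures B, giving

R(i) = 1 + q[S(i) + N(i)]/B(i).

When a loosely specific protein meets a long, unstructured RNA, numerous weak sites make N large enough to obscure S. Dilute nuclear extract can then help, probably by reducing N enough to justify a smaller q.

This RNA, however, is folded and presents one site to a protein that recognizes its shape. N is already small, so extract would lower q with little to offer in return. She should use purified components as usual.

1. Refold the RNA and place it at 0.1 µM in 20 mM HEPES-KOH at pH 7.4, 100 mM KCl and 2.5 mM MgCl₂. Minimize glycerol and thiol carryover to keep q high.
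2. Find by gel shift the lowest dose of each conjugate that nearly saturates the RNA, since S cannot grow once the site is full.
3. Bind at that dose for 30 minutes at 30°C and chill for 5–10 minutes. Treat mock-conjugated cysteine-free L30 identically.
4. Generate radicals for 10 minutes on ice using 5 mM fresh ascorbic acid and 0.025% H₂O₂.
5. Quench with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Purify the RNA and extend the primer.
6. Match lanes on invariant bands and calculate R. Score at least 2 as strong and 1.2–2 as weak, repeating the weak calls.
7. Confirm that the variants still inhibit splicing and that disrupting the kink-turn abolishes cutting.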